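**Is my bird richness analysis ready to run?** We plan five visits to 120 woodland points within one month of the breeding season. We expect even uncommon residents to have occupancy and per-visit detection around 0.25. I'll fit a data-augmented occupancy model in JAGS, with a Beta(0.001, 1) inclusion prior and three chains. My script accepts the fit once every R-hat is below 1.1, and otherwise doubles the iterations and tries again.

**Best answer:** People will ask about closure, but a single month is reasonable for breeding residents. I'd look instead at your assumption that every quantity will settle in an affordable time, including on/off variables with many others depending on them. When a state can change only while all its dependants are zero, a chain can sit still for a very long while, even as the rest of the model moves freely.

Here, a species can enter or leave the community only while the sampler has it occupying none of your 120 points. That probably explains the sticking seen with thorough surveys, although it hasn't been tested. Your chance of missing an uncommon resident is [1 − 0.25(1 − 0.75^5)]^120, which is effectively zero. Your script could therefore keep doubling, and keep rejecting fits whose community parameters have settled.

With this prior in JAGS, the worst R-hat values for richness, from above 1.5 to infinity, come when almost nothing was missed, because the inclusion indicators mix so slowly. Sparse surveys usually converge more readily, to wide and often inflated answers.

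Change the script before launching it. Run a pilot fit and average the probability of being missed over the fitted community, to confirm that coverage is as good as you expect. Take richness and the indicators out of the automatic doubling rule, and assess the hyperparameters by themselves. Give the three chains different initial indicators, since chains all parked at the observed count can look precise. Then read each richness trace yourself, and report any persistent sticking with the estimate.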